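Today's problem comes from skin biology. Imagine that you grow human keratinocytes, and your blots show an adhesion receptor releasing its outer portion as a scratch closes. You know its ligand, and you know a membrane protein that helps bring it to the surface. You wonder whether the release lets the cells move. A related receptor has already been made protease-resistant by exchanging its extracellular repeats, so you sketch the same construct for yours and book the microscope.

Now suppose those cells migrate slowly. What have you learned? Very little, because you have assumed both that the exchange stops the cut and that it disturbs nothing else.

Both assumptions can fail together. Frazzled fibronectin repeats make fly Robo1 uncleavable, yet Robo3 carrying those repeats is still cut in cultured cells. It also stops detectably binding RPTP69d, the partner that boosts its surface level. We don't know why the cut persists, and one chimera can't tell us how common this is. You have to test your own protein, and here is how I would do it.

First, find the cut, because your whole design depends on it. Give each end of the receptor its own tag, and blot the cells and their medium. Remove the sugars and size the pieces against known truncations, or identify the new end by mass spectrometry. Check the suspected protease with inhibitors and knockdown.

Second, make several small deletions or equal-length substitutions around that spot, keeping the native repeats wherever you can.

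Third, match expression to wild type and probe for the cytoplasmic tag. Divide the fragment signal by the sum of fragment and intact receptor. You want that fraction clearly reduced, and you want less ectodomain in the medium.

Fourth, ask what you may have broken, since even a small edit beside the membrane can remove a contact. Immunoprecipitate the receptor and look for both ligand and helper. Then measure surface receptor over total receptor, with and without added helper. Does the helper still raise that ratio normally? A bright cell outline alone won't tell you.

Only then do you scratch the monolayer, confirming resistance in the keratinocytes themselves. And if you can't block the cut without losing the helper, you must report that either change could explain slow migration.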